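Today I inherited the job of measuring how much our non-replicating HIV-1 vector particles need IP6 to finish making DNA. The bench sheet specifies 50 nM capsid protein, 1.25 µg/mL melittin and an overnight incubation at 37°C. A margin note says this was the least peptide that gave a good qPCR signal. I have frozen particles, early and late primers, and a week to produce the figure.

That 1.25 µg/mL was picked on yield alone, which only tells me nucleotides get in. Under about 2.5 µg/mL at this input, late products can appear without IP6, conceivably because remaining envelope steadies the core. I could miss the dependence entirely. The boundary is poorly established, so I'll test 1, 2.5, 5, 10 and 20 µg/mL, with 10 as my provisional choice. Each gets tubes with zero and 40 µM IP6. My figure will use a dose where the fold gain in late DNA from IP6 is high and has stopped climbing, while supplemented synthesis stays robust.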